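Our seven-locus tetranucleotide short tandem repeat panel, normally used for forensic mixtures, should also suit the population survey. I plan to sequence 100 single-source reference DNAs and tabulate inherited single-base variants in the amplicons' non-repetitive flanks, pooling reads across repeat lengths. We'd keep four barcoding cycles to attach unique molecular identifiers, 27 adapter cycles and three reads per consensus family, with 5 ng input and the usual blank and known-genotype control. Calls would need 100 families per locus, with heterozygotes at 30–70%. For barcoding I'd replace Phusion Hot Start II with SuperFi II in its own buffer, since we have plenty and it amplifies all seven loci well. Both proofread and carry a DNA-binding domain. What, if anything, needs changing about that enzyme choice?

The barcoding enzyme matters because an error made while a molecular identifier is being attached can pass to the whole family and survive consensus. Proofreading and a binding domain don't guarantee equal error rates, so the question is whether a difference could imitate or hide an inherited variant.

Your 5 ng contains about 1,500 copies of each autosomal locus, and a heterozygous variant starts in half of them. A polymerase error starts in a copy of one strand. Even at a very pessimistic one error per thousand bases per copying, four cycles would put a wrong base at a given position in under 1% of families, far short of 30%. Errors in the 27 adapter cycles arise after tagging and are mostly removed by consensus.

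The enzymes could also differ in stutter, which would matter for a minor contributor to a mixture. But slippage changes the repeat count, and you are pooling across lengths, so a stutter product still reports the correct flanking base.

Could a real variant be missed? With 100 independent families, a heterozygote's sampling standard deviation is five percentage points, putting your limits four deviations away. Four cycles can tag a template more than once, which trims that margin, but hundreds of starting copies per allele leave reasonable room. The new buffer might lower tagging efficiency, but all seven loci amplify well, and a shortfall would show up as a failure to reach 100 families. A variant under a primer could suppress one allele, but that risk comes with the primers under either enzyme and gives no reason to prefer Phusion.

Nothing needs changing about the enzyme choice for this survey. Go ahead with SuperFi II in its own buffer, with the thresholds and controls you planned.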